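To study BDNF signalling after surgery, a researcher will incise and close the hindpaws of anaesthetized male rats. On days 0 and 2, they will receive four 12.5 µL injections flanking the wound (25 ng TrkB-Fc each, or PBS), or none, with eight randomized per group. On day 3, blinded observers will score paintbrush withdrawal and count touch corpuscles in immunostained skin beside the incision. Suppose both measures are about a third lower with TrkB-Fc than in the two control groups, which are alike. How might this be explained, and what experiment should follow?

The comparison is with PBS, so the treated rats receive an Fc-bearing protein that neither control group receives. Could the Fc portion, or simply foreign protein, explain the result? It would have to reduce both touch responses and corpuscle counts within three days, at only 100 ng per session. That is a very small protein load, and any inflammation it provoked would tend to increase withdrawal. It is therefore an unlikely explanation. The agreement between the PBS and uninjected groups also shows that needle injury and injected volume contribute little.

The best explanation is that TrkB-Fc captures locally released neurotrophin and reduces TrkB signalling around the wound. The touch corpuscles of glabrous paw skin, Meissner corpuscles, are supplied by TrkB-expressing low-threshold afferents that respond to light moving contact. BDNF is the leading candidate ligand, although TrkB-Fc also binds NT-4. With less trophic support, the endings may retract, recover poorly from injury or lose the markers used to count them, leaving fewer functional endings to signal a brush stroke.

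The parallel reductions fit this account, but they do not establish that fewer corpuscles cause the weaker response. TrkB signalling could support the endings and separately increase afferent excitability.

The next experiment should test ligand identity and timing together. Randomize incised and sham-operated rats to a BDNF-selective neutralizing antibody, TrkB-Fc or the matching IgG and Fc controls. Score brushing blind before surgery, a few hours after the first injection and on day 3, and stain skin at both later times for axonal and Schwann-cell markers. If the antibody reproduces both effects, BDNF is implicated. If withdrawal falls while corpuscles are still intact, altered excitability contributes, whereas a delayed fall that tracks their loss favours a structural explanation. The sham groups will show whether this dependence arises after injury or is also present in normal skin.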